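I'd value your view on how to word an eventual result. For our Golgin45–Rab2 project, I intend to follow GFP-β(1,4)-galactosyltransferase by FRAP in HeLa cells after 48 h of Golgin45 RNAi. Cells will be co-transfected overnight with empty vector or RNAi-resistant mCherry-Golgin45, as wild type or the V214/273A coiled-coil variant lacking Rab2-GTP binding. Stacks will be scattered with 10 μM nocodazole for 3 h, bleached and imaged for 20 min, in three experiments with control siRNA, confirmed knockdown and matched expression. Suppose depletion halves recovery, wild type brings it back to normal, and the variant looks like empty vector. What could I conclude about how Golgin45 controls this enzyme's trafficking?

I first ask what else differs between depleted and control cells. Knockdown can break the Golgi ribbon, which alone would slow FRAP, but nocodazole disconnects the stacks in both groups. Provided I bleach whole ministacks and comparable fractions of cellular fluorescence, recovery should mainly report delivery from elsewhere, probably by recycling through the ER. Wild-type rescue makes an off-target effect unlikely.

Next I wonder whether the variant has lost more than Rab2 binding, since matched expression would not cancel a folding or targeting defect. To mislead me, the two substitutions would have to disable another essential function almost completely. Valine-to-alanine changes can weaken a coiled coil, but they are modest and far from the C-terminal GRASP55-binding site. Lost Rab2 binding is therefore the likelier cause, although I would check Golgi localisation in the mCherry images and retained partner binding before claiming strict specificity.

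I would write: "Golgin45 promotes delivery of β(1,4)-galactosyltransferase to Golgi ministacks in nocodazole-treated cells. Rescue by wild-type Golgin45, but not the Rab2-binding-deficient variant, supports a requirement for its interaction with Rab2-GTP." I would leave the affected step open, because this FRAP measurement cannot separate Golgi exit, ER export and arrival at the stack.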